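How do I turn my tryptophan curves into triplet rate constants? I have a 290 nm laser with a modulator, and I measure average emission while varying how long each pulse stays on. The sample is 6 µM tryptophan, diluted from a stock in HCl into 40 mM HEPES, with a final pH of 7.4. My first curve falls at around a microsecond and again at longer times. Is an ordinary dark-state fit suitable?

Yes, it is. That fit becomes misleading when tryptophan is measured in unbuffered acid, where fluorescence grows over about 0.5–10 µs and obscures the triplet, apparently through slow changes in protonation. Your stock was acidic, but the solution in the beam is at pH 7.4 with 40 mM HEPES. You can treat the early fall as triplet build-up and keep the sample as it is.

First, collect curves at several irradiances between about 5 and 90 kW/cm². Hold the duty cycle near 1% so that molecules can recover between pulses.

Second, repeat the measurement on a deoxygenated portion. Oxygen quenches the triplet, so removing it makes the early fall deeper and slower.

Third, calculate the excitation rate σΦ for each setting. Here σ is the absorption cross section at 290 nm, and Φ is the irradiance divided by the photon energy. As long as you stay below saturation, molecules enter the triplet at b = σΦ·τ·kisc, where kisc is the intersystem crossing rate. For the fluorescence lifetime τ, about 3 ns is right at your pH.

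Fourth, fit the whole set at once with three dark states. The triplet has amplitude b/(b + kt) and relaxation rate b + kt, where kt describes its decay and should be allowed to differ with oxygen content. A radical with a relaxation time of 60–100 µs and one slower state account for your later decline. The model needs no proton-exchange term.

Finally, check that the answers are reasonable. You should get roughly 28 µs⁻¹ for kisc, with kt around 0.74 µs⁻¹ in air and 0.09 µs⁻¹ after oxygen removal. If kisc is far off, look at your irradiance calibration, because any error in Φ passes straight into it. If the deoxygenated kt is high, look for air leaking in.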